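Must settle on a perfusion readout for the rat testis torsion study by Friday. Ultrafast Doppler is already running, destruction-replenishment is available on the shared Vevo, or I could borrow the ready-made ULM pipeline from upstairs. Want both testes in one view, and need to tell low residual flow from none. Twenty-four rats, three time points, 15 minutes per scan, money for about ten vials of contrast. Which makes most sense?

I would use destruction-replenishment on the Vevo. Nonlinear contrast imaging detects bubbles even when they barely move, which is what separating low flow from none requires. Ultrafast Doppler loses the slowest flow to the clutter filter, and ULM may collect too few tracks in an ischemic testis to make an empty map convincing.

Contrast is the constraint, at about seven scans per vial. Ten 5 mL SonoVue vials allow roughly 0.6 mL per scan plus a pilot, whereas MicroMarker allows under 0.1 mL. Batch the animals, since reconstituted vials last only hours, and allow for catheter dead space.

Image both testes transversely at equal depth. Infuse for two to three minutes to reach a plateau, then record two or three bursts with 30 to 60 seconds of refill, longer if it is still rising. Keep settings fixed and report plateau and refill rate, both raw and relative to the opposite testis. Save a pre-contrast clip and the initial wash-in, which can reveal very slow filling.

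Before Friday, confirm Vevo bookings and nonlinear contrast mode, and pilot one rat to check the dose and that both testes fit (roughly 25 mm). Complete cord occlusion before infusion will define your zero.

If access or width fails, use ultrafast Doppler with contrast. Borrow ULM only if you also need vessel architecture in a subset.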